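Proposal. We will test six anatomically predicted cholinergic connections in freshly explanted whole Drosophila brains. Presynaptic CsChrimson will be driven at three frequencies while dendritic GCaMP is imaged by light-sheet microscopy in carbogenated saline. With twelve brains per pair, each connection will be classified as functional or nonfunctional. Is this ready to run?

Review. Each link will be scored with its surrounding circuitry still attached. Where that circuitry supplies inhibition, a target can receive excitation and yet show none. Explanting removes sensory input but retains local inhibitory neurons, so the screen may label working connections as nonfunctional.

In live flies, inhibition can abolish the detectable response across several stimulation patterns. Whether it does so in these explants needs checking, and I would add that step before starting.

For every silent pair, apply 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then restimulate and reimage the dendrites in that bath. Try 300 µM picrotoxin as well, bearing in mind that explants may need different doses. Include driverless brains under the same drugs, since disinhibition causes spontaneous events. Score light-locked responses absent from these controls as "functional after disinhibition", and pairs that remain silent as "inconclusive".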